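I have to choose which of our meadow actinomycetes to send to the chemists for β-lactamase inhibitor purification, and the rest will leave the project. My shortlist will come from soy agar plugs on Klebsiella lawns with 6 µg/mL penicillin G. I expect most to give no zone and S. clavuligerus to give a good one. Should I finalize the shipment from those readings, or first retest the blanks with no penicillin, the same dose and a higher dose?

I need the retest, or I could throw away something worth purifying. S. pratensis inhibits β-lactamase without making detectable clavulanic acid, and its soy agar plugs show this mainly at 60 µg/mL. A good S. clavuligerus zone at 6 would give me no warning of such a miss.

I will compare plugs from each blank culture at 0, 6 and 60, making sure that the lawn tolerates 60 and sterile plugs do nothing. Those still blank are negative for that medium and age. Anything with a penicillin-dependent zone stays on my shortlist.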